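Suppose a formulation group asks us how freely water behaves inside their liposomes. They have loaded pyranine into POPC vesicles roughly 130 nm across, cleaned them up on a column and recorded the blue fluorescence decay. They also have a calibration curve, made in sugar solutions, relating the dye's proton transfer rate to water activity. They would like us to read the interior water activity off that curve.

A quick conversion could badly underestimate the water activity. Encapsulation alone can lower the rate from about 9 to about 5 ns⁻¹, probably through dye touching lipid. That figure is tentative, so measure vesicles containing plain buffer as your baseline, fitting the early decay with the instrument response and a floating rate. Filter every sample just beforehand, or outside dye will restore an apparently normal value. And don't reinterpret the slowing as a readout of proton transfer at the membrane surface. For that, you need the probe tethered to a lipid.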